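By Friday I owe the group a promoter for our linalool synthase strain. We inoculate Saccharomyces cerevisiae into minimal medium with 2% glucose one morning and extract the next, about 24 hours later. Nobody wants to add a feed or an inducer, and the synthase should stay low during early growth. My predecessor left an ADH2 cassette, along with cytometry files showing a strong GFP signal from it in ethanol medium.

Using that cassette would be quick, but those files describe cells grown on ethanol. Ours will only reach ethanol after exhausting their glucose, and ADH2 may then give just a few percent of that signal.

For a one-day run I will start with HXT7, which climbs as glucose falls and tends to peak near our extraction time. SSA1 peaks about a day later, so it comes second. These timings are only a guide until I check our strain.

I will compare both with ADH2 and TEF1, using matched GFP cassettes at a single locus in our own medium, buffered. I need early samples, four-hourly samples around the shift and a harvest sample, each with glucose and ethanol readings. From fresh cytometry means I will calculate N = FL / sqrt(FSC × SSC), then 100 × (N / Nref − 1) against the nonfluorescent parent.

The two with the best mix of low early and high late expression get the synthase. I will judge them on linalool as well as growth, because a nearly silent construct would also grow nicely.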